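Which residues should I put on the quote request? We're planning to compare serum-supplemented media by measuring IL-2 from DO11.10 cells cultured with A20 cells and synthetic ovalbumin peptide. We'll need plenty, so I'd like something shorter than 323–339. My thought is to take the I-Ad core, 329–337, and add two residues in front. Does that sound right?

Add four, and ask for native 325–337 with an amidated C-terminus. That peptide keeps all the activity of 323–339 in your assay.

Two residues satisfy the textbook backbone contacts, but DO11.10 is about seven times less sensitive to a peptide starting at 327, and its peak IL-2 is about a third lower. Glycine stand-ins at 325 and 326 win back only part of the potency. The longer flank leaves another binding register, 327–335, in place, but you get the full response regardless. Put 325–337 on the request.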